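# Testing Arp2/3 function with CK-666 in serum

## Branched actin can survive the drug

An inhibitor added to ordinary culture medium can leave its target partly active. CK-666 inhibits the Arp2/3 complex, which nucleates branched actin. In cultured mammalian cells, however, abundant branched actin can survive treatment in 2–10% serum. Inhibition appears stronger in 0.1% serum. Serum may partly inactivate the drug or stimulate Arp2/3, but cell line, dose and treatment time aren't ruled out as explanations.

Adding CK-666 to complete medium therefore does not guarantee that branched actin is gone. If your structure of interest looks unchanged, surviving networks could still be supporting it.

## A workable low-serum regimen

Keep attached cells in DMEM with 0.1% fetal bovine serum for about 18 hours. Then treat for 4 hours with 200 µM CK-666 in L-15 medium, also with 0.1% serum.

In PtK2, U2OS and HeLa cells, this gives strong but incomplete inhibition. Most clathrin lattices (endocytic coats) on the substrate-attached membrane then lack branched actin, flat lattices become larger and more frequent, and curved ones become scarce. How well the regimen works for other cells or structures isn't established.

Measure the drug effect against an equally starved DMSO control. Low serum with DMSO also enlarges flat lattices, though much less than the drug does.

Some cell types detach in low serum. In detachment-prone mouse embryo fibroblasts, a workable alternative is 100 µM for 4 hours in 0.1% serum, without overnight starvation. This enlarges clathrin structures, though how much branched actin it removes isn't established.

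## Check the actin at your structure

Compare drug-treated cells with a DMSO control in the same medium. Score the fraction of your structures touching branched actin, for example by platinum replica electron microscopy, ignoring the unbranched filaments that CK-666 leaves behind. If branched networks remain common after treatment, inhibition is too weak to rule out a role for Arp2/3.

## Choosing the serum level

Complete medium can be enough to reveal an effect: treated B16F1 melanoma cells accumulate flat lattices in 10% serum despite only partial inhibition. Keep the serum if you already see a clear effect or your cells cannot tolerate its removal.

When your conclusion depends on removing most branched actin, start with the low-serum regimen and a matched control. Treat a negative result as inconclusive until you have seen that branched actin is largely gone from your structure.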